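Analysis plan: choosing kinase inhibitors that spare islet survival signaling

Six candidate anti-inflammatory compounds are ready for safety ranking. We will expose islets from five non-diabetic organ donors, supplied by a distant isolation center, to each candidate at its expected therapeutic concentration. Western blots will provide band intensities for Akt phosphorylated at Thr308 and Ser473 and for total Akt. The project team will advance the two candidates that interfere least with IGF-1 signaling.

The customary analysis expresses inhibition against IGF-1 alone, but that reference may offer almost no signal to inhibit. Transported human islets are frequently resistant to insulin and IGF-1 regardless of diabetes status, partly because sustained mTOR/S6K1 activity suppresses IRS coupling downstream of the receptor. A harmful candidate could therefore appear safe. We will rank compounds against a response restored by damping mTOR.

**Preparation.** Islets will rest overnight at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose. Each condition will receive 150 handpicked islets in 1 mL of this medium, without lithium.

**Pilot.** We will compare vehicle, IGF-1 at 100 ng/mL, the sensitizer MSDC-0160 at 10, 20 and 50 µM, and the corresponding combinations. Treatment will last 90 minutes at 37°C, followed by a cold wash and sonication in lysis buffer with protease and phosphatase inhibitors. We will adopt the lowest dose that clearly lifts both Akt sites with IGF-1. Because evidence is limited and laboratories disagree, we will verify the rescue locally and also try a short ligand pulse after starvation. A reproducible response to ligand alone would make the sensitizer unnecessary.

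**Acceptance.** For each donor and site, F is the phospho-Akt/total Akt ratio divided by the vehicle ratio. In resistant preparations, the combination must exceed vehicle and IGF-1 alone, and LY294002 pretreatment must remove the rise. Failure of phospho-S6 (Ser235/236)/total S6 to decline will prompt a dose review. Preparations with no clear stimulated response will be reported as uninformative.

**Ranking.** Each candidate will be tested alone, with IGF-1, and with the combination. The primary endpoint is calculated as follows:

Percent inhibition = 100 × (F of combination − F of combination plus candidate) / (F of combination − 1).

Donors will serve as replicates, and the two candidates with consistently least inhibition at both sites will advance.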